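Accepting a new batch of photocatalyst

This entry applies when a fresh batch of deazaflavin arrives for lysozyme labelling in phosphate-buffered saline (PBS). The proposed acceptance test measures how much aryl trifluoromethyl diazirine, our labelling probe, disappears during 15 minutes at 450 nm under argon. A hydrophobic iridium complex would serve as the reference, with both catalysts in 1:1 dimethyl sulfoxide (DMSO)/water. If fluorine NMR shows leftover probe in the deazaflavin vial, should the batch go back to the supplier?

Judge the batch in PBS. One deazaflavin finishes converting this kind of probe in about 5 minutes in PBS, yet leaves a little after 15 minutes in 1:1 DMSO/water. That is not established for other derivatives, but if yours shares the behaviour, the proposed test would reject good material.

1. Add 10 µL each of 10 mM diazirine and 1 mM catalyst, both in DMSO, to 1 mL of PBS at pH 7.4. The resulting 2% DMSO lets even the affected deazaflavin finish.
2. Prepare matching vials with a water-soluble iridium catalyst, so that the reference also runs in buffer.
3. Seal and sparge with argon for 10 minutes to remove oxygen.
4. Illuminate separate vials with a 30 W, 450 nm LED for 1, 2, 5 and 15 minutes. Early points expose differences that complete conversion hides.
5. Measure remaining diazirine by ¹⁹F NMR against an internal standard, relative to a dark control, so that only light-driven loss counts.
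6. Accept the batch if it consumes the probe in PBS and then labels lysozyme adequately.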